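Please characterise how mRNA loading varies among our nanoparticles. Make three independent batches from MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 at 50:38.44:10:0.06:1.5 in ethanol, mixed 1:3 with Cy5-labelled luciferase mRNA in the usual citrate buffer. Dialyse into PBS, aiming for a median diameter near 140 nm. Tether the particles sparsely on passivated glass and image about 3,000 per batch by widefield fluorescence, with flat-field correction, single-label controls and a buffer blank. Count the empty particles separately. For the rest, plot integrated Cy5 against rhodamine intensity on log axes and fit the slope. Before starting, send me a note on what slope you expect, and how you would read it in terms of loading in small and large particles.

The tempting prediction is a slope of 1.5, with cargo following volume and rhodamine following area. That works for liposomes, where all the lipid is in a shell. MC3 particles have lipid throughout, and if they grow by merging material of similar composition, each keeps about 0.06% Rhod-DOPE wherever the dye finally sits. Rhodamine should then follow volume, and constant loading gives a slope near one. Dye exchange favouring surfaces could push that upwards, so I hold this with moderate confidence.

Using rhodamine as a size measure also requires its brightness to be independent of cargo. A 140 nm particle holds roughly a million lipids, giving about 600 rhodamines some ten nanometres or more apart, so their self-quenching should be slight. However, the mRNA is packed among those lipids, and a few dozen transcripts could bring a thousand or more Cy5 molecules, putting many rhodamines within energy-transfer range. Heavily loaded particles would then look smaller than they are. Uniform transfer would only shift the intercept, but transfer that varies with loading could distort the slope, and single-label controls cannot reveal it.

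I am less concerned about overlapping particles or uneven illumination, given sparse tethering and flat-field correction. Particles this small also fit within the focal depth, so integrated intensity should capture large and small ones comparably.

My note will predict a slope near one, meaning that larger particles carry more mRNA at about the same amount per lipid. I'll make the batches as specified, but in each field I'll record Cy5, bleach it with red light, and then record the rhodamine used for the fit. Fitting each batch separately, I'll read a slope consistently below one as suggesting richer loading in small occupied particles, bearing in mind that rhodamine noise also flattens it. A slope above one would suggest richer loading in large particles, though only tentatively up to 1.5.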